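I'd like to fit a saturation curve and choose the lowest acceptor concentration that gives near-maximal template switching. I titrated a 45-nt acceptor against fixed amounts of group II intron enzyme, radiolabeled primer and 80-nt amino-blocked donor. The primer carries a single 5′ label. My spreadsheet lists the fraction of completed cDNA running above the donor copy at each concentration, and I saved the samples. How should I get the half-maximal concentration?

Correct the vertical axis first, because those fractions are upper bounds. Your enzyme can switch onto blocked donors, terminally or internally, and leftover primer may initiate at template ends. Even the expected 125-nt product may lack acceptor. Since acceptor competes with donor, this background can change along the titration, and a constant baseline could leave your midpoint wrong.

At each concentration, slice the longer products into size regions with intensities I. Sequence every slice using amplification that also recovers acceptor-free cDNA. Score c as the proportion of reads opening with a correctly primed, complete donor copy. Score a as the proportion of all reads where such a copy leads into acceptor, tolerating a few extra junction bases. Take U from the completed, unswitched band and its non-templated extensions.

Now plot 100 × Σ(I × a) / [U + Σ(I × c)] against concentration, fit the curve, and read off the midpoint and the start of the plateau.

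The correction has not been validated, and amplification can skew it. Run a zero-acceptor sample as a rough check on the inferred donor products.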